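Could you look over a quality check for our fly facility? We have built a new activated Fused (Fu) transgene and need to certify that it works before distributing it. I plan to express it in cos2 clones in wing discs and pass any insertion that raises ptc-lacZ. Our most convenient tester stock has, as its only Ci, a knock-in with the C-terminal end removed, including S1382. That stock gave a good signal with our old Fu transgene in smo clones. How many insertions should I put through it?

Change the tester before you screen any, because this one could fail perfectly good insertions. In cells without Cos2, activated Fu strongly stimulates Ci with intact sites, but usually does nothing to, or inhibits, Ci missing a site cluster. Your truncation has lost one. Its earlier response occurred with Cos2, which probably helps Fu use the remaining sites.

Use a wild-type Ci knock-in at the same dose throughout. For each insertion, make cos2 clones with and without the transgene, matching their smo genotype, and include the old transgene as a positive control. Divide clone ptc-lacZ by the border signal of wild-type discs stained in the same batch. Subtract the value without Fu from the value with it, and test two-sided. Pass insertions that give a clear rise, which should be around twofold for a good one.

If you must keep the truncation, use smo clones that retain Cos2. The reversal is known only from limited work with membrane-tethered Fu, so you can check it in your stock by running the old transgene in both backgrounds.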